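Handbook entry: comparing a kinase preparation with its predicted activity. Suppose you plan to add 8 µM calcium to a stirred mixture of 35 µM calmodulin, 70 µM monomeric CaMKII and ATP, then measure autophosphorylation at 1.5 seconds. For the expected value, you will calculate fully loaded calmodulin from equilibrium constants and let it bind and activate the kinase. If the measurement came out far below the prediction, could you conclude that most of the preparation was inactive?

No. With limiting calcium and so early a readout, that calculation can give about 100 times more autophosphorylation than a model that follows each calmodulin lobe over time. Your choice of model could therefore create the apparent shortfall. Build the prediction as follows.

1. Write mass-action equations for nine calmodulin states, with zero, one or two ions on each lobe, both free and kinase-bound. This includes the partly loaded complexes that the shortcut omits. The kinetic model probably gives less because the fast N-lobe and slow C-lobe are rarely full together.

2. Constrain the rates with dissociation data and microscopic reversibility, so that different routes to one complex imply the same overall affinity.

3. Conserve calcium across all species. You add it only once, so each bound ion leaves the free pool.

4. Let paired subunits phosphorylate at about 1 per second with fully loaded calmodulin, and 10 to 20 times slower with one loaded lobe, so that partial loading contributes weak activity.

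5. Run the complete scheme to 1.5 seconds before altering it, since the gap belongs to the shortcut as a whole. If you then need speed, load each lobe's two ions together. That four-state kinetic version stays within about twofold.

6. To trace a disagreement, match both models' calcium affinities and kinase rates, and feed the shortcut the kinetic free-calcium time course. If the gap closes, constants or calcium accounting caused it. If it survives even after you remove all partly loaded kinase complexes from the kinetic model, the equilibrium assumption is implicated.

7. Compare with measured autophosphorylation from a preparation known to be active, because a difference between models does not establish either one's absolute accuracy.

Judge the new preparation against that checked kinetic prediction. Keep the shortcut only if, run as you originally planned, it agrees at 1.5 seconds.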